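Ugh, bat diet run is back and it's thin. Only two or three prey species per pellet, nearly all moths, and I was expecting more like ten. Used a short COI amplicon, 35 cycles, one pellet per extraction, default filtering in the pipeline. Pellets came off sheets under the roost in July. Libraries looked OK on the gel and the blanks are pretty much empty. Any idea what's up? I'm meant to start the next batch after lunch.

My best bet is that much of this is real. A single pellet represents a short spell of feeding, and a bat filling up on July moths may leave only a few species in it. Check whether your expected ten came from pooled pellets or from counts of sequence variants. I'd go ahead with extractions after lunch, but hold the PCRs until you've followed a few samples' read counts through the pipeline.

1. If single pellets are the limit, you'll have plenty of prey reads, flat rarefaction curves and different moths in different pellets. The combined species list should look respectable. For roost-level diet, run more pellets or homogenise pools of about five, keeping singles if you need comparable occurrence frequencies.

2. The defaults may be discarding prey. Look for a big drop at length filtering, merging or taxonomic assignment. Make sure the length window fits your trimmed amplicon, relax abundance cutoffs with the blanks as your guide, and count prey identified only to genus or family.

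3. Your primers may favour moths, particularly if they're the Zeale ZBJ pair. Suspect this if your bat should be eating beetles or other groups that are absent even before filtering. Rerun a dozen extracts with a broader pair such as ANML or fwh2, ideally alongside a mock community.

4. You may have too few prey reads, since bat, fungal and dimer reads can swamp a library that looks fine on a gel. If you're down to a couple of thousand arthropod reads and the curves are still climbing, clean up and sequence deeper, or change primers if off-target DNA dominates.

If none of that explains it, try a few extracts in triplicate, neat and at 1:10. Better results on dilution suggest inhibition, while disagreeing replicates suggest scarce or degraded template. In that case, combine replicates rather than adding cycles, and collect future pellets after one night, straight onto silica or into ethanol.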